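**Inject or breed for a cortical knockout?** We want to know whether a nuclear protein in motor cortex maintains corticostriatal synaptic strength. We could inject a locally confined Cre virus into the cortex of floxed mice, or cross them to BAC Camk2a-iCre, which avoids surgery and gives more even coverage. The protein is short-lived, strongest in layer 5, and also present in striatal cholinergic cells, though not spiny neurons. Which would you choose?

**Best answer:** Ask what sets the boundary of each deletion. One is bounded by where you deliver Cre, and the other by a promoter's entire history in the animal. That history can include early or ectopic activity, all of it permanently recorded, and sometimes in cells so few that the standard account of the line ignores them.

Cholinergic interneurons are few, they express your protein, and they modulate the synapses you'll record. Deleting it in them could alter transmission in a way that you'd mistake for a cortical requirement.

That risk is real with the cross. Besides projection neurons, BAC Camk2a-iCre recombines in some 80% of striatal cholinergic interneurons. With an expression pattern like yours and an efficient allele, only a tenth to a fifth of positive striatal nuclei will remain, although the cells themselves persist. The figures rest on limited evidence from young mice, but deletion won't reverse with age.

Choose the injection, and give floxed littermates a matched virus lacking Cre. Allow time for the protein to clear, and verify its loss in cortex. Then co-stain matched striatal sections for the protein and choline acetyltransferase, counting each per square millimeter. Both densities should match the controls before you call a synaptic change cortical in origin.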